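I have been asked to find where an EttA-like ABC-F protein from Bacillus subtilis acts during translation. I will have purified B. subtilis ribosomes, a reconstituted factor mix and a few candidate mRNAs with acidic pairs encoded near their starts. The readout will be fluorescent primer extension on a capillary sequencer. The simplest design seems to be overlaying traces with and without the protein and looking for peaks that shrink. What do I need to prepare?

That overlay assumes a ribosome will be detectable at the site when the protein is missing. With purified E. coli components, this fails for some EttA targets, and aceB shows nothing at its motif even with active EttA. It takes the ATPase-deficient EttA-EQ2 to show that site. I do not know that the Bacillus protein behaves alike, but I should check before trusting flat traces.

First, I will measure reporter output with and without the protein, using ribosomes free of it. Even in E. coli, an acidic pair does not ensure a response.

Second, I will make the corresponding mutant, changing both catalytic glutamates to glutamine. EttA-EQ2 arrests growth, so I will keep expression tightly repressed until the culture is dense.

Third, I will take one responsive mRNA and build a partner with both acidic residues replaced by Asn or Gln. Each gets buffer, active protein and mutant. I will borrow the E. coli conditions as a starting point: 5 µM protein, 1 µM mRNA, 2 µM ribosomes and 15 minutes at 37 °C.

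Fourth, I will mark the start codon with retapamulin. EttA-EQ2 traps initiating ribosomes with or without a motif, and my mutant may too. A new peak therefore counts only if the neutralised partner lacks it, though it may sit a codon away from the pair.

Fifth, I will run aceB with EttA-EQ2 and EttA-free E. coli ribosomes in PURExpress ΔRibosome, to verify that the sequencer detects a known site.

If buffer gives a native-only peak that the active protein clears, I can drop the mutant for that mRNA. If the mutant gives only an initiation peak, I will try less of it, though that fix is a guess, and leave the candidate open. I am ordering the mutant construct and the reporters first.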